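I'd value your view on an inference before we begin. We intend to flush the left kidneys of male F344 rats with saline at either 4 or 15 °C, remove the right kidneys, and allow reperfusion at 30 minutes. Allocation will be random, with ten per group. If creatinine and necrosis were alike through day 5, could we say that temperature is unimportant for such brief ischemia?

You would be testing one factor against a single, fixed background. When that background does damage of its own, it can hide a benefit that would appear elsewhere, and two equal results may be equally bad.

Your background is saline. It probably encourages cell swelling by replacing buffered blood just when ion transport is failing. You could end up dismissing cooling, and calling both groups protected when neither is.

A tie would speak only for saline, which can be similarly damaging at those two temperatures. It can even cause greater and more prolonged injury than leaving the kidney warm and full of blood, a mild insult at 30 minutes. With histidine-tryptophan-ketoglutarate preservation solution, injury is lower and 4 °C does better.

Findings elsewhere are mixed, so please test this directly. Run both fluids at both temperatures, and analyse whether the temperature effect depends on the fluid. Add shams, a 30-minute unflushed clamp and a repair-only clamp control, and compare histology on days 3–5, when it should separate best.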